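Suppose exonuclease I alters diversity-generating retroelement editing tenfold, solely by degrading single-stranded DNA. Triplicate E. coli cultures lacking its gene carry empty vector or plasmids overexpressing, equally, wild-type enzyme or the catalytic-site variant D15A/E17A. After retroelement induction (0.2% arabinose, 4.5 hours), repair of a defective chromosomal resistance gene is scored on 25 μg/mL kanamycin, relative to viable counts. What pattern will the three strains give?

Editing proceeds through a reverse-transcribed DNA intermediate, so an enzyme that destroys single-stranded DNA should lower it. The empty-vector strain therefore sets the high level.

Could overexpression give D15A/E17A enough residual activity to mimic wild type? These substitutions remove two carboxylates central to metal binding and hydrolysis, which should cut activity by many orders of magnitude. Even at roughly hundredfold overexpression, the variant would need about one percent of normal activity to match a chromosomal copy. That is unlikely.

The variant may still bind DNA ends, potentially shielding or sequestering them. However, that would be an effect independent of degradation, and the premise makes degradation the enzyme's only route to altering editing.

The remaining materials could matter if they biased recovery between strains. Arabinose can serve as food as well as inducer, but all three strains share that exposure, along with the vector backbone and its selection. Protein burden is matched between the two overexpressors, and viable counts correct for differences in surviving cell number. Kanamycin selects for the same repaired gene throughout. None offers a plausible tenfold bias.

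The empty-vector and D15A/E17A strains should therefore give similar, high frequencies of resistant colonies per viable cell. The strain expressing wild-type enzyme should be roughly tenfold lower, and possibly lower still if the tenfold figure describes native enzyme levels and overexpression removes more of the intermediate.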